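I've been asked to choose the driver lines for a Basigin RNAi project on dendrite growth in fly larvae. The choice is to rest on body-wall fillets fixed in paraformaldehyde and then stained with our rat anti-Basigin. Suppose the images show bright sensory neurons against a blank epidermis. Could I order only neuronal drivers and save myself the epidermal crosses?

I should restain with the antibody on live fillets before dropping any driver. Fixing first can leave epidermal Basigin undetectable while neurons still stain, so bright neurons cannot vouch for that blank. I'll apply the primary at 1:100, without detergent, for 15 minutes at room temperature, rinse three times in PBS at 3-minute intervals, and fix immediately in 4% paraformaldehyde for 18 minutes. Permeabilization and secondary follow. This reveals epidermal border signal, though its specificity isn't established, and epidermal knockdown would help me test it. The epidermal drivers stay on the order.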